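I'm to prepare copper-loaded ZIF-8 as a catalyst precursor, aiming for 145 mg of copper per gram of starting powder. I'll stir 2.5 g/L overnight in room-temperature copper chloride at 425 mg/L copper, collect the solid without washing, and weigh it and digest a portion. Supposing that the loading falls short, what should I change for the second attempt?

Rinsing copper away would be everyone's first suspect, but there is no wash step.

The recipe does leave a reactive solid in its bath for hours, on the assumption that longer means fuller. A host that restructures while soaking can expel some of what it took in, so a low final content may mean that the best moment has passed.

If my powder does that, I would misread the shortfall as slow loading and waste days on longer soaks.

ZIF-8 can hold more copper at half an hour than at equilibrium, losing about 20–25% in between, probably because weak binding accompanies framework collapse. Extra powder is no guarantee against it. Since laboratories get mixed results, my second attempt will be a small time course to check. I'll filter samples promptly at 5, 10, 20, 30, 45, 60, 90 and 120 minutes, and at 6 and 24 hours, in triplicate, watching for dissolved copper to fall and recover. If an early peak meets the target, I'll harvest then, confirm the content by digestion, and record it as a transient loading with its contact time. I'll also run diffraction on the early and overnight solids before labelling either one ZIF-8.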